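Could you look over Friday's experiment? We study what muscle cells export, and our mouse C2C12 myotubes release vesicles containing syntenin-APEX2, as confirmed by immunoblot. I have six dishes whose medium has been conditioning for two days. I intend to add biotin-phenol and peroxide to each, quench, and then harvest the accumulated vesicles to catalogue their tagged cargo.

Reverse the order, because labelling in the dish can biotinylate your myotubes yet leave the vesicles blank, even with syntenin-APEX2 inside. Dilution is the suspected reason, and harvesting afterwards won't repair it.

Take off the untreated medium, clear it, concentrate it tenfold by ultrafiltration and precipitate the vesicles with polymer. Gently cover the unlysed pellet with 500 µM biotin-phenol for 30 minutes, add 1 mM H2O2 for one minute, and quench. Label the myotubes separately. This advice rests on limited HEK293 evidence, so confirm that your streptavidin smear exceeds that of a pellet given no peroxide.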